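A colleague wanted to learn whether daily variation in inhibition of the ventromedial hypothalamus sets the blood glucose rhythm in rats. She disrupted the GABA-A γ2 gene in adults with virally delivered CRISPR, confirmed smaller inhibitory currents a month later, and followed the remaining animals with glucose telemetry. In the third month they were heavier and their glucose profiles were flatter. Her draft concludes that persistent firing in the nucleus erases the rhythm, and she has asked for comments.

Validating once and assuming that the cells keep firing is customary, but it leaves their fate in month three unknown. In the mouse paraventricular nucleus, adult γ2 loss can progress from apparent activation at four weeks to cell death by eight to twelve. Ventromedial lesions cause obesity, so these rats could fit that explanation.

She should collect brains at roughly four, eight and twelve weeks, stain for cleaved caspase-3, and count neurons without relying on the viral label. Rats given a nontargeting guide will control for vector toxicity. She should then check whether glucose changed before degeneration began. More patching will not settle this, because only living cells can be recorded.

To test the rhythm itself, she should replace endogenous γ2 in adults with a guide-resistant, constantly expressed copy. It must give near-normal, steady protein at four times of day, preserved currents without a day–night difference, and survival to the end.

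The evidence for degeneration comes from another nucleus and species, so her histology must decide. If neurons are missing, the firing claim should go.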